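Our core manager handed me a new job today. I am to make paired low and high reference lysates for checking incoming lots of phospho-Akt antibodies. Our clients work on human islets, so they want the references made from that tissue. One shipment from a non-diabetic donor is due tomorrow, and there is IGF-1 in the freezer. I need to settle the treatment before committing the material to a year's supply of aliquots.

My high reference has to be truly high, or I will end up rejecting good antibodies. I cannot count on IGF-1 for that. After isolation and transport, human islets often ignore it, partly because overactive mTOR/S6K1 keeps IRS proteins from passing the signal on. A healthy donor history does not exclude this, so I should quiet mTOR as I stimulate.

I will rest the shipment overnight in CMRL-1066 with 10% serum and about 5 mM glucose, then pilot with 150 islets per 1 mL. I need vehicle, 100 ng/mL IGF-1, and MSDC-0160 at 10, 20 and 50 µM with and without IGF-1. After 90 minutes at 37°C, I will wash cold and sonicate with phosphatase and protease inhibitors present.

The rescue has not held up in every lab, so I will check it with our current antibodies before scaling up. I want the smallest dose that clearly boosts Thr308 and Ser473 relative to total Akt, with phospho-S6 falling. If IGF-1 reliably manages alone, I will use that.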